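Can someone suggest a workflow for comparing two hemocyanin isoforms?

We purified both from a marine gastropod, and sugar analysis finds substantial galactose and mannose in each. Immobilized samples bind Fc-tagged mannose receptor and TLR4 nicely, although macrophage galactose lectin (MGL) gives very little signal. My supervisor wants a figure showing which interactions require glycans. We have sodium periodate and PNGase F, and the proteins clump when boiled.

Best answer: Use both reagents as partial modifications, and make a separate prediction for each receptor, including a rise in MGL binding after periodate. Oxidation cannot supply a sugar-free blank because it misses residues without vicinal diols, such as 3-substituted galactose and GalNAc. Damage to the surrounding sugars may make these more available. That mechanism has not been proved, and your isoforms could differ.

1. Write down the expected pattern. Mannose receptor and TLR4 should decline with either reagent. MGL should strengthen with periodate and change little with PNGase F.

2. Prepare native, mock-treated, oxidized, and digested samples of each isoform. Use a range of periodate concentrations, since the balance of exposure and destruction may shift with dose.

3. Avoid the clumping by dissociating in 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, add PNGase F, and incubate for 24 hours at 37 °C. Restore calcium before measuring binding. O-glycans and N-glycans with core α1-3 fucose will still be attached.

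4. Carry a dissociated sample through without enzyme. Removing N-glycans can take oligomers apart, so you need to see what disassembly alone does. Periodate tends instead to join subunits through Schiff bases.

5. Survey the remaining sugars by applying labeled lectins of several specificities to coated protein. Oxidized hemocyanin may label poorly through its amines and may not enter a resolving gel.

6. Challenge any increase before calling it stickiness. Compare the other Fc receptors on that preparation, and try MGL on an oxidized glycoprotein it normally ignores. A selective increase argues against general aldehyde capture. Also reduce leftover aldehydes, and confirm that EDTA and free GalNAc inhibit MGL on the oxidized isoform itself.

In your legend, state that carbohydrate remains after both treatments. Binding that holds steady or grows is no proof that a receptor recognizes the polypeptide.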